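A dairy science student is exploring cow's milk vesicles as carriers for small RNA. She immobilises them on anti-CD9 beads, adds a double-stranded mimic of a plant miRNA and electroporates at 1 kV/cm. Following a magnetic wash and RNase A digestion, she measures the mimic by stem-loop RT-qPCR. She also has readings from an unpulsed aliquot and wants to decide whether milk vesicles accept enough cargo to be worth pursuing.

**1. Why might her comparison undervalue these vesicles?**

Antibody beads adsorb mimic, and some withstands both washing and RNase. Both aliquots contain this background, so their ratio, (loaded + background)/background, can sit near one despite real uptake. Harsher cleanup does little to fix that.

**2. What should she change first, and what comes next?**

She should block the vesicle-coated beads before introducing cargo, using 25 µg/mL poly(A) RNA in electroporation buffer for 5 minutes at room temperature. The carrier stays in when she adds mimic to 10 ng/µL. With background reduced, she should compare 0, 1 and 3 kV/cm under identical blocking and cleanup, since her original field may be too weak for the best loading.

**3. How would she know that this works for milk?**

The recipe rests on a single cultured-cell system, so she must check. Blocking should reduce mimic in unpulsed samples, and enrichment should grow with field strength. Detergent plus nuclease should remove the gain if it is inside vesicles. None of this establishes delivery to recipient cells.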